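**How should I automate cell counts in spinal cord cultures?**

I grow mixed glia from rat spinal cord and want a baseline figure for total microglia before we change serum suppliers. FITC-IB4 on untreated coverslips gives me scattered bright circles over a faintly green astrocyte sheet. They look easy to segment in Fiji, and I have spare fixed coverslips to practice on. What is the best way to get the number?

**Best answer**

Stain your spares for Iba1, add DAPI, and count every nucleus in an Iba1-positive body across ten or more random fields. Those circles may be only the activated subset. With IB4, branched microglia can blend into the astrocytes, where no threshold separates them. If half are branched, you could lose up to half your total.

This rests on qualitative observations in cortical cultures, so check yours by double staining, scoring the lectin first, and seeing how many additional cells Iba1 reveals. Meanwhile, keep IB4 for counting round cells.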